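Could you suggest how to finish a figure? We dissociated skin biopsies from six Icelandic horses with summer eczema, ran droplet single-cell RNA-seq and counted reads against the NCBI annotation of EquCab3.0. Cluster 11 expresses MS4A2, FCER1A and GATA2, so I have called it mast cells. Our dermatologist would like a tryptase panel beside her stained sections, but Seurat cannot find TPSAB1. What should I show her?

Most people would try TPSB2, search the unnamed loci and then blame dropout. That misses counts stored under another gene's valid symbol, and in EquCab3.0 tryptase appears to be labelled RET.

Rank cluster 11's markers by fold change and look for RET near the top. Because releases differ, extract its protein from your own reference and align it with human tryptases. Expect strong homology, the catalytic histidine, aspartate and serine, and about 275 residues, whereas true RET has about 1,100. If it matches, plot RET and title the panel "tryptase (annotated as RET)".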